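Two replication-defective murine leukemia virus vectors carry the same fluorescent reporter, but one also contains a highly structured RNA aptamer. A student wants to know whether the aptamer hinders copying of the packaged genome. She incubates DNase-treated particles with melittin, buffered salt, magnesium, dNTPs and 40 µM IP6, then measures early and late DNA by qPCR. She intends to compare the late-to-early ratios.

Suppose N genomes start copying and a fraction p finish. Ignoring degradation and normalizing for target copy number, early = N and late = Np, so late/early = p.

However, p reflects the mix as well as the template. Without millimolar ribonucleotides, it approaches zero for both vectors, hiding any aptamer effect. Nor is p simply core survival: GTP, UTP and excess IP6 stabilize cores without restoring full synthesis.

Therefore, add neutralized ATP or CTP to 6.7 mM before comparing ratios. Evidence covers one buffer system, so verify with an unsupplemented tube.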